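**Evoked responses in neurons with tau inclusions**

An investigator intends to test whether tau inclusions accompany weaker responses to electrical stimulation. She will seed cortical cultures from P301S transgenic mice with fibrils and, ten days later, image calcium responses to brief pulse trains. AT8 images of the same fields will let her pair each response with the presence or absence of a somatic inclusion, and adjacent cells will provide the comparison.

Seeded P301S neurons without inclusions can carry diffuse and punctate AT8 staining, which detergent extraction removes. Adjacent cells may thus look normal while being affected, and comparison with them can understate a deficit.

Why the staining develops is unresolved. It could be early tau pathology, or phosphorylation secondary to stress or altered activity, and it has not been established as harmful. The procedure is the same under either explanation.

The essential addition is unseeded P301S cultures, stimulated alongside seeded ones and the corresponding non-transgenic pair. Since laboratories obtain differing results, begin by staining replicate seeded and unseeded P301S cultures with and without extraction. Preserve soluble tau by fixing in 4% paraformaldehyde before any detergent. Confirm inclusions, then quantify the remaining neurons blind at constant settings.

A seed-induced rise exceeding replicate scatter calls for classification without extraction, although it reveals nothing about cause. Absent that rise, identify inclusions alone with MC1, pFTAA or extraction. Retain adjacent cells as controls only where staining and evoked responses match unseeded P301S neurons, and otherwise compare against the unseeded cultures.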